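Glance at a rising phosphorylated-to-total ratio for the enzyme GSK3β, and you might announce more phosphorylated protein. But the inhibitor CHIR99021 can reduce the total amount, by a route nobody knows. Halve the bottom of that fraction and it doubles unaided.

Now take yeast, where a protein's DNA binding is mapped by attaching a cutting enzyme and dividing by cuts from free enzyme. A mutation can make the free enzyme more abundant, so intact binding seems to vanish. In both cases, the experiment has changed its own measuring stick.

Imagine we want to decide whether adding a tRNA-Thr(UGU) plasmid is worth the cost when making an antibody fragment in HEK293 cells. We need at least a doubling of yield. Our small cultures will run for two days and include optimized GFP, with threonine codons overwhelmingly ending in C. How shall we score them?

You may reach for fragment over GFP. But GFP, like total kinase and free enzyme, is a product of the treated cells. Here it moves upward, as the yeast control does, so a worthwhile supplement could miss our threshold.

This scarce tRNA raises GFP in HEK293 cells even though textbook pairing says it should scarcely read that message. So measure the fragment against total cell protein, and compare with cultures given empty vector. Score GFP separately in the same way, as another result. Average independent transfections to even out delivery, and apply the twofold threshold to the fragment's own change.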